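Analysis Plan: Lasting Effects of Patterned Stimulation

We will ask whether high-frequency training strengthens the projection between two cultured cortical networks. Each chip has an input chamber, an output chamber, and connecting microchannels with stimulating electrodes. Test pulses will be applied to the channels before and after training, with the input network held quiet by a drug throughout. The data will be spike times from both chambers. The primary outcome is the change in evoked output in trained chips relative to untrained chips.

Training and testing both require conducting axons, so the input chamber will receive CPP and CNQX at 50 µM each. We will avoid TTX because it can eliminate most channel-evoked responses despite counterflow, leaving spontaneous output intact. Failed stimulation could then be mistaken for a lack of plasticity.

Each chip will first receive 200 drug-free test pulses, 3 seconds apart. We will then add the antagonists, maintain the output fluid 2 mm higher, exclude 20 minutes, and retest. The response is the number of spikes per electrode 10–300 ms after a pulse.

Because this approach has little validation across devices, chips will proceed to training only if input bursts are abolished and output responses remain comparable to those after sham exchange. Residual input firing will be reported, and declining output will trigger a leakage check.

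We will compare after-to-before response ratios between groups, with the chip as the unit. Both measurements will be taken under blockade, which can itself shift response timing. Any increase may include changes in recurrent output circuitry.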